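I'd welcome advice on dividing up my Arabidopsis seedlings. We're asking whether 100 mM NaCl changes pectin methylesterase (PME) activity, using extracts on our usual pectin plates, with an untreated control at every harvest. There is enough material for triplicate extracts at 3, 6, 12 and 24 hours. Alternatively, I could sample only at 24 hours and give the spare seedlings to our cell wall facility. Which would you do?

Daily rhythms often confuse experiments like this, but your time-matched controls deal with them. What I notice is that every point in the longer series relies on taking the enzyme out of the place where the treatment acts. When an enzyme's pace is set by what is dissolved around it, extraction resets that pace, however often you sample. The product it made beforehand can still bear witness.

For you, the setting is the salt-exposed wall and the product is de-esterified pectin. Four harvests would give four pairs of similar halos, and you might feel all the more certain that nothing had happened. Yet these seedlings' pectin does lose methyl esters under salt, probably because PME that was already there becomes more active.

Take the second option, as the wall signal is clearest at 24 hours. Ask the facility to boil 2–3 mg of alcohol-insoluble residue twice for an hour in 250 µL water, pool the liquid, and spot 5 µg total sugar on nitrocellulose. They should probe with 2F4, supported by LM18 or JIM5, since LM19 and LM20 alone could miss the change. Meanwhile, make your extracts in 500 mM KCl, keeping NaCl out, and test each on gels poured with and without an extra 100 mM NaCl. Larger halos on salted gel, similar halos between plant groups and a stronger wall signal would together support activation of existing enzyme.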